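Driving a process harder can, past some point, yield less. I met this twice in today's reading.

Nicking yeast DNA on both sides of a row of repeated genes can add copies. Two strong nicks can add fewer than a strong one paired with a weaker one, possibly because simultaneous breaks spoil the repair.

Ketones in natural organic matter can be converted to amines so that a mass spectrometer picks them out. A moderate amount of reagent labels them best, while flooding the sample works poorly, for reasons still unknown.

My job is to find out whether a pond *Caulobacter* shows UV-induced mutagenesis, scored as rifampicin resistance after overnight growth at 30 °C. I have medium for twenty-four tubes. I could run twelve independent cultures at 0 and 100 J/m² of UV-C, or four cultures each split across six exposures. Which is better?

UV stands where nick strength and reagent stood, though only the pattern is shared. If I overshoot, twelve replicates will just make a false negative convincing.

In pseudomonads, 100 J/m² can hide induction that is obvious at 5, probably through excessive killing, so a negative there is poor evidence of a missing error-prone polymerase such as Pol V. I can only suspect this of *Caulobacter*. I'll take the second design, with 0, 2, 5, 10, 20 and 100 J/m² and immediate survival counts. Before accepting any negative, I'll require low doses with good survival, going below 2 if necessary.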